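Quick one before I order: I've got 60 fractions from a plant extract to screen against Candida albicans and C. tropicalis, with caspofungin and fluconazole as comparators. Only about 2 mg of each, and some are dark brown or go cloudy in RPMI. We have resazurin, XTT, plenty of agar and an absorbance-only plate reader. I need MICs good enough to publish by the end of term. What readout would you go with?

I'd use resazurin in broth microdilution, reading the supernatant so that cloudiness drops out. XTT needs an electron coupler and its orange product overlaps with brown extracts, while agar dilution uses too much material.

Dissolve fractions at 25.6 mg/mL in DMSO and test twofold dilutions from 256 µg/mL, with 1% DMSO final. Use 200 µL of MOPS buffered RPMI with 500 to 2,500 cells/mL. Each series takes about 0.1 mg, so both species on three days, with blanks, will fit. Screening at the top concentration first saves time.

After 24 hours at 35 °C, record visible growth, add resazurin to about 20 µg/mL and incubate until the growth controls turn pink, usually a few hours. Spin or settle the plates, transfer 100 µL and read at 570 and 600 nm. Subtract matching wells containing fraction and dye without yeast, because plant compounds can reduce resazurin themselves. Define your endpoint beforehand, such as 90% inhibition.

Read fluconazole and caspofungin visually at 50% inhibition before adding dye, since trailing inflates metabolic MICs, and include C. parapsilosis ATCC 22019 for QC.

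Where colour still defeats the blanks, plate dilutions from those wells on agar and compare counts with the inoculum and growth control. Pilot your darkest few fractions first, and report the method as modified CLSI M27, noting any precipitation.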